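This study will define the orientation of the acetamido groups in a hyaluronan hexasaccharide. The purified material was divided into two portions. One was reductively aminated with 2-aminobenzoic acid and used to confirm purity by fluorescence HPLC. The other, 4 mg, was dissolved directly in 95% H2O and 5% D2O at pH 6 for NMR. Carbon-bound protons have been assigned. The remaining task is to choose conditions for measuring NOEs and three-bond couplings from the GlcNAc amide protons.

Collect the NOESY and couplings at pH 6, as is usual for hyaluronan. A screen reaching about pH 10 is warranted when a 2-aminobenzoic acid linker's aniline NH must be seen together with the opened GlcNAc amide, because that aniline proton can exchange quickly even near neutrality. Here, only the HPLC portion was labeled. The NMR sample has no aniline NH, and base would speed amide exchange and could epimerize or degrade its free reducing end. We will confirm sharp amide signals in a 1D spectrum and proceed with acquisition.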